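Someone screening Yersinia secretion inhibitors would expect a feedback reporter to dim whenever secretion falls. Modest inhibitors leave it bright, however, probably because the feedback requires a strong block, so useful compounds are discarded as inactive.

Similarly, a mouse brain region can stain almost normally for a receptor's RNA although many neurons lack the receptor, probably because expressing neighbours mask them. Both signals stay near maximum while the underlying quantity changes considerably.

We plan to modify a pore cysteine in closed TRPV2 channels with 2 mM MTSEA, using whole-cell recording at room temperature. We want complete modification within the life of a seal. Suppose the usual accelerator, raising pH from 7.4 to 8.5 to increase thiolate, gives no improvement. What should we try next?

We would be adjusting an already strongly driven process, whose output may have little room to move.

| Case | What changes | What barely responds |
|---|---|---|
| Bacteria | Secretion | Reporter |
| Brain | Expressing cells | Stain |
| Channel | Thiolate and charged reagent | Modification rate |

We might blame poor chemistry and waste cells on harsher solutions.

Millimolar modification can be nearly saturated, apparently awaiting slow exposure of the cysteine. At one TRPV1 site, even tenfold less active reagent only doubles the time constant. Test that possibility here with 2 and 0.1 mM at each pH, fitting τ against each species' inverse concentration with a free intercept. If the intercept accounts for most of τ at 2 mM, stop pushing the chemistry and budget four to five time constants of exposure.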